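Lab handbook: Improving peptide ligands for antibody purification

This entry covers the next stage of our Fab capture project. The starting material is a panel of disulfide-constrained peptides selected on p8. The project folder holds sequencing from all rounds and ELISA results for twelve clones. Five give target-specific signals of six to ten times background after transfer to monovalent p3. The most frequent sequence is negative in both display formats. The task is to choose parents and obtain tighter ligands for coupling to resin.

The five signals on monovalent p3 settle the choice, because they show that these peptides bind detectably without avidity. Requiring a positive assay is risky when all hits are very weak, around tens of micromolar or worse, and need multivalent display. In those projects, we also retain an early, dominant, negative clone and diversify its untouched loops on p8. This panel is ready for ordinary maturation.

1. Choose parents from the five positives. They can already support monovalent selection, so extra work on the negative clone is unlikely to be needed.
2. Build the libraries on p3, since multivalent display would mask affinity differences.
3. Hold the cysteines constant and encode the binding loops with 70:10:10:10 mixtures favoring each parental base. About half the residues will change, allowing improvement while preserving some contacts.
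4. Reduce the Fab concentration over successive rounds to favor tighter binders.
5. Keep descendants with specific ELISA signals above twice background, so that synthesis is spent on detectable binders.
6. Synthesize and fold several, then rank them by SPR. ELISA also reflects display level and cannot reliably rank affinity.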